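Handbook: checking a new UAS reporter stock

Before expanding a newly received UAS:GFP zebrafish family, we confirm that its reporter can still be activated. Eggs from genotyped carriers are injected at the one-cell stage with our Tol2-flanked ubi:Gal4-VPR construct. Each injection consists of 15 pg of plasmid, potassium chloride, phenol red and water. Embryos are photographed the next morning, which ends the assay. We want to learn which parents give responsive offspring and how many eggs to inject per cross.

Ubiquitous Gal4-VPR becomes lethal over the first five days when Tol2 transposase integrates the plasmid and makes expression broad and lasting. This mix contains no transposase. The plasmid alone appears harmless, probably because its expression is brief and sparse, so use the standard Gal4 check.

1. Inject about 50 eggs per cross. Only half the offspring of an outcrossed single-insertion carrier inherit the reporter, and this number leaves room for routine losses.

2. Keep uninjected siblings from each clutch. They reveal poor egg quality and any GFP made without a driver.

3. Inject eggs from a proven UAS:GFP stock with the same mix. Their signal separates an unresponsive family from a failed injection.

4. Incubate at 28.5°C and remove unfertilized or damaged eggs, since these foul the water.

5. Score normal embryos at a fixed exposure so that families can be compared. Count scattered green cells as a response, because injected plasmid is distributed unevenly.

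6. Keep parents whose offspring respond clearly. If a clutch gives too few embryos to judge, simply inject another.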